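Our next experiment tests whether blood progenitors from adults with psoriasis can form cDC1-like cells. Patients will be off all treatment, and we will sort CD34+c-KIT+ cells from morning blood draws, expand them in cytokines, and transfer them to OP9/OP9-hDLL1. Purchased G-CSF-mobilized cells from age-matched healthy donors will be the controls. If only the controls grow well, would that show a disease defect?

It would not, because your controls were obtained differently from your test cells. When a culture favours one collection route, the route can masquerade as biology. Only your controls are mobilized, so even normal patient cells could look defective.

Healthy non-mobilized progenitors can themselves fail to expand in cytokines and grow badly on OP9-only stroma. Use ordinary blood draws for both groups. Omit pre-expansion, and plate 1,000 progenitors on 2,250 human marrow mesenchymal stromal cells plus 750 OP9-hDLL1 cells, both irradiated. Probably because the human stroma supports growth, this can give about 100-fold expansion, around ten times the live yield, and a higher cDC1-like proportion. It may not hold in every laboratory, so compare it with OP9/OP9-hDLL1 on healthy blood before using patient samples.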